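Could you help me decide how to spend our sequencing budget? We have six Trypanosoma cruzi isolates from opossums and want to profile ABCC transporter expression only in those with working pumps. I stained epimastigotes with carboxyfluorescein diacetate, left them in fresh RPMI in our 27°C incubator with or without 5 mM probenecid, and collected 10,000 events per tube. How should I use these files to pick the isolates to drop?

Please keep all six until you have assayed them at 37°C. Epimastigotes grow well at 27°C, but probenecid may barely move them above background there, even when it would shift close to half the population in the warmth. Controls probably lose dye too slowly at 27°C to provide contrast, so your files could make you drop isolates with working pumps.

First, divide each isolate between 37°C for detection and 27°C for describing activity at the vector's temperature.

Next, raise your probenecid, because 5 mM can also give a false negative. Titrate around 7.5 mM, and add indomethacin near 600 µM and MK-571, the most ABCC-selective, near 200 µM. Avoid 900 µM indomethacin and 300 µM MK-571, which are toxic over a day. Run these and their vehicles in RPMI. Give separate samples 60 minutes in 40 mM azide or 1 mM iodoacetic acid, keeping them and their controls in glucose-free PBS throughout.

Then stain one million cells per tube with 5 µM dye for 30 minutes at the assay temperature, with inhibitor or vehicle, and put a portion on ice. Pellet the rest at 1,000 × g for 10 minutes, add prewarmed dye-free medium with the same inhibitor, and return them to that temperature for 30 minutes. Pellet, resuspend in cold PBS and keep on ice until reading.

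For each isolate and temperature, score the percentage above the matched control's 95th percentile, minus the control's own. Also divide treated by control medians for the inhibition index, and loaded by post-efflux medians for the efflux index. Expect glucose to roughly double the latter, or more, compared with glucose-free medium. Use the iced portions to rule out unequal loading, and verify viability for all warm treatments.

Finally, prioritize isolates with inhibitor-sensitive, energy-dependent export in either arm, since the evidence for warming comes from a single strain. Such export is ABCC-like, but it will not tell you which gene is responsible.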